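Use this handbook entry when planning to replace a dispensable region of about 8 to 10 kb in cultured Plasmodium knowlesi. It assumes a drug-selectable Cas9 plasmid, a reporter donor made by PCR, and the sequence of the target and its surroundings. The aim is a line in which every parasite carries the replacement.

1. Choose one guide near the midpoint. This keeps both homology arms within 5 kb of the cut. In P. knowlesi, the edited share of survivors tails off slowly over kilobases, so a single cut suffices.

2. Amplify an 800 bp arm from just outside each boundary. This is the key choice. The customary 400 bp works next to a cut but gives sparse, inconsistent editing 5 kb away, and the longer arms make up much of that loss.

3. Transfect the donor with the plasmid, select, and wait for regrowth. Allow for about half of the survivors being edited. The pattern is known from one guide at one dispensable locus, so use that figure only for planning.

4. Check the bulk culture by junction PCR. A band shows that integration occurred but does not measure how common it is. An occasional guide fails completely and needs replacing.

5. Isolate clones, because unedited parasites will remain. Freeze those that show correct integration and no original sequence.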